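Adult Ascaris suum gut worms, cultured to collect extracellular vesicles, need ciprofloxacin in the medium to keep the harvest free of mycoplasma, though this has only been reported in passing. The usual sterility checks miss this contamination. Mycoplasma rarely cloud medium or grow on routine agar, and endotoxin assays do not detect them. They also separate into the same fractions as vesicles, so don't count on purification to remove them. How much they distort particle counts or immune assays in this work isn't established.

Mycoplasma have no cell wall for penicillin to attack and often tolerate streptomycin, whereas ciprofloxacin blocks their DNA replication.

Whatever the worm, run a dedicated mycoplasma assay, such as an enzymatic luminescence kit, on each day's spent medium, alongside agar plating. Pool only harvests that pass both. If you have only plated, mycoplasma status is unknown.

For adult Ascaris suum from abattoir pigs, this is a workable way to get harvests that consistently test negative:

1. Wash at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Use four 15-minute washes and then three one-hour washes, each in fresh solution.
2. Culture in RPMI-1640 at 37 °C and 5% CO2, with all four drugs at half those concentrations, changing the medium daily.
3. Stop after three days, because these worms begin to deteriorate on day four.

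Use the steps together, since it is unknown how much the washing contributes. It isn't established whether the regimen carries over to other helminths, or whether the drugs alter the worms or their vesicles. If you compare motility and vesicle activity with and without ciprofloxacin, a difference points to a direct drug effect only when both cultures pass the contamination tests.

A negative harvest still needs controls in immune assays. The regimen lowers endotoxin but leaves some, so measure it in the final vesicles. High doses of Ascaris vesicle preparations induce TNF in human immune cells by themselves, even when mycoplasma tests are negative, and whether vesicles or contaminants are responsible is unknown. Include vesicle-only wells, vesicle-depleted fractions and processed worm-free medium.

Let the daily mycoplasma test decide. If it is negative and its controls work, keep your regimen and go on testing. If it is positive, withhold that harvest and confirm by PCR. Then try the full regimen above on fresh worms, and test again.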